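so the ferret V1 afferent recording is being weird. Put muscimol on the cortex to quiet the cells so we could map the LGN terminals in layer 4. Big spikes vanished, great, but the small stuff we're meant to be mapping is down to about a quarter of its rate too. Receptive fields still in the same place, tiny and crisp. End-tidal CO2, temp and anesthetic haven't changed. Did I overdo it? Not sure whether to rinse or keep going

I'd keep going, without adding more muscimol for now. Cortical muscimol can cut the afferents' own firing severalfold, possibly through lost layer 6 feedback to the LGN. What matters is that they keep firing beside nearly silent cortical cells, and tiny, crisp fields in the same place fit healthy afferents. Evidence for this drop is mixed and it may not hold in ferret, so check it in your prep.

Some of the original small stuff was probably also distant cortical cells, now quiet. Muscimol reaching the LGN is much less likely from a surface application, and should give progressively failing visual responses.

The quickest check is to see what remains. Afferents should be monocular, have ON or OFF centers with little orientation tuning, and follow fast flicker better than cortical cells do. If you saved data from before the drug, compare the two using the same fixed threshold. Losing mainly orientation-tuned, sluggish activity points to cortical cells dropping out, while fewer spikes from the same afferent waveforms means the afferents slowed. On a dense probe, look for a brief spike followed by a slow, widespread second peak in the average. Also try stepping the electrode 25 to 50 µm either way, since adding fluid can shift the tissue.

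Repeat one standard stimulus at a reference site every 10 to 15 minutes. If the response holds, map on with extra repeats to make up the spike count. If it keeps falling, check the corneas and EEG, then rinse with warm saline, allowing hours for recovery, and reapply at a lower concentration.

If you can, finish with tetrodotoxin in the LGN, which should abolish the remaining afferent spikes.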